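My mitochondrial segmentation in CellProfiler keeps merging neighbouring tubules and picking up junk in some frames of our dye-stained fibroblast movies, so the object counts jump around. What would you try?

My first suspect is an automatic threshold that shifts between frames. As the dye fades or a bright object enters, the cutoff moves, and whenever it falls too low it both bridges tubules and admits noise. Plot the final threshold that CellProfiler records alongside object count. If they jump together, start there.

I'd mask to the cell, apply a Gaussian filter with a sigma of about 1 pixel, and use EnhanceOrSuppressFeatures with Neurites and Tubeness, setting the scale near the tubule radius. This deepens the gaps between neighbours. In IdentifyPrimaryObjects, try adaptive three-class Otsu with a window around 50 pixels and the middle class assigned to background, switching it to foreground if dim tubules break up. Set the lower threshold bound just above what mitochondria-free cytoplasm reads in the enhanced image, and discard objects below about 0.3 µm in diameter, converted to pixels. Turn off declumping, which chops tubules arbitrarily, and hole filling, which turns loops into blobs. Avoid rescaling each frame to its own maximum.

If the threshold is steady, compare good and bad raw frames. Blur that comes and goes suggests focus movement, so use focus lock and let the dish equilibrate. Haze or swelling that builds with time, while a fresh field looks crisp, suggests light-induced damage and dye leakage. That needs less light, fewer frames or less dye. Leaked dye can collect in the ER and be segmented as mitochondria, so if late masks pick up a fine mesh, end the analysis there. Haze from the first frame usually means overstaining.

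Tune on a dozen early, late and troublesome frames from all conditions, check them with OverlayOutlines, then freeze the settings. If sharp images still segment badly, train an ilastik pixel classifier, marking the narrow gaps and junk as background, and feed its probability maps into CellProfiler.

Some jitter will remain, because tubules closer than about 250 nm aren't resolved and one pixel can join two networks. Report total skeleton length and mitochondrial area per cell alongside counts, and count in the thin periphery where possible.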